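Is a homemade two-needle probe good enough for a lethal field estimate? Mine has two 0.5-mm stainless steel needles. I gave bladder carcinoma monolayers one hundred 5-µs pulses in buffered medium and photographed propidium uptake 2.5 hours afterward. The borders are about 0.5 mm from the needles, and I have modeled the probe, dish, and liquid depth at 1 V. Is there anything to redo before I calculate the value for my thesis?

Nothing you describe calls for a redo. A probe like yours runs into trouble with lethal unipolar pulses of about 100 µs and up, when insulating bubbles can build on the thin cathode and make the model unreliable. That is when you would enlarge the cathode. At 5 µs, you are in the range where equal 0.5-mm needles work. Your timing is suitable too, since the shrinkage from cell loss and regrowth is a concern for later images, such as those taken the next day.

Draw a line through the anode center at right angles to the line connecting the needles, and find where it crosses the lesion edge. Read your model at that position, about 5 µm above the dish, and multiply the field per volt by the voltage you applied. Quote the result with your pulse duration, count, and rate, and call it a monolayer value.

Outcomes are not uniform between labs, so include the routine check that another voltage changes the lesion size while leaving the calculated threshold about the same.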